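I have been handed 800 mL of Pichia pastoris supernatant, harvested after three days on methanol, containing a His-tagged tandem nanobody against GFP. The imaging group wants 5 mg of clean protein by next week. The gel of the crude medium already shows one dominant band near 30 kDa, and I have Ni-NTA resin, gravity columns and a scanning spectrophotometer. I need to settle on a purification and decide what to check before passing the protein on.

My first thought is an imidazole wash, elution and a gel. But methanol-induced Pichia can leave a yellow pigment stuck to the secreted protein itself, and a gel will not show it. I could hand over a single band in a yellow solution. Even 1 M NaCl will not shift the color, and activated carbon would cost me most of the protein.

What I need is a wash with lauryldimethylamine N-oxide (LDAO) while the nanobody is on the resin. I must order that particular detergent, because our Triton X-100 will do nothing and Empigen helps only a little.

My base buffer will be 20 mM Tris, 150 mM NaCl, pH 8.0.

1. I will dialyze the medium against PBS so that the protein binds well, then load the Ni-NTA.
2. I will wash with 20 column volumes (CV) of base buffer plus 20 mM imidazole.
3. I will release the pigment with 20 CV of base buffer plus 1% LDAO, saving this fraction.
4. I will clear the detergent with 30 CV of plain base buffer.
5. I will elute in base buffer plus 300 mM imidazole.

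I expect little protein loss, but experience with this wash is limited to a few related nanobodies. I will therefore start with two small portions, one with LDAO and one without, and scan the eluates at equal protein concentration against elution buffer. A broad peak near 400 nm means pigment. I want a colorless sample with nothing detectable from 350 to 500 nm. If the untreated portion already passes, I can drop the detergent.

I will also run the saved wash on a gel and compare GFP binding between the eluates. If binding suffers, I will try 0.1–0.5% LDAO and scan again, since those concentrations may not remove the color. Finally, I should ask whether the imaging involves live cells, in which case I need to measure residual detergent.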